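How can a swab rich in influenza virus fail a "universal" typing test? The PCR primers were validated mainly on bird viruses, and probably fit European pig lineages poorly. Another viral gene amplifies from the same swabs, so the material is there. A reagent's reputation for breadth extends only to the variants tried.

**Worked case**

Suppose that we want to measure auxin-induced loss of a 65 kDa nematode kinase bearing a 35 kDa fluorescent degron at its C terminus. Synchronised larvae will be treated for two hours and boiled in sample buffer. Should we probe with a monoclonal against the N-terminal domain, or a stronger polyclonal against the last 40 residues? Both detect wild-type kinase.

One candidate binds just where the target has been changed, and a change at a recognition site can silence a detector while the target persists. The polyclonal resembles the typing primers, and the monoclonal the test for another gene. With the polyclonal, a useless degron might look perfect.

Choose the monoclonal. "Polyclonal" suggests breadth, but serum against a short tail can miss a terminal fusion altogether, despite denaturation and an intact sequence, perhaps because it needs the free carboxyl group. Whether this serum does so requires a test.

Run wild-type, untreated tagged and treated tagged larvae on duplicate blots, one per antibody. Require a band near 100 kDa in untreated tagged larvae before interpreting any loss with auxin.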